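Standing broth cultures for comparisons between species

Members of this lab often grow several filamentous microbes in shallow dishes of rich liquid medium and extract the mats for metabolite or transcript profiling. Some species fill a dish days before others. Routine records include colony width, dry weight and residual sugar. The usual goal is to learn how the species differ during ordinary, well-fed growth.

Each profile comes from a mat drawing down a finite food supply. Amino acids can halve by 20% coverage, and weight still climbs after they are exhausted, even with sugar left over.

1. Reserve uninoculated broth, because batches vary.
2. Measure free amino acids in filtered, deproteinized broth across 10–80% coverage for each species, because consumption rates differ.
3. Harvest while spent concentration divided by reserved concentration is about 0.5 or higher, to limit starvation responses. This threshold is unproven.
4. Confirm similar values in every harvested dish, because inocula vary in vigor.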